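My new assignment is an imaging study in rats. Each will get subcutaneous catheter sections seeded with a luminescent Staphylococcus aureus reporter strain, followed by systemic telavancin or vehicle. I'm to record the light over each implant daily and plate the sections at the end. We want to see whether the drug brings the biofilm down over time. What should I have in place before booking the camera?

A steady burden in an intact tube needn't mean an inactive drug. In mice, vancomycin can fail there yet lower counts on split pieces, though the cut itself isn't proven responsible. Using a camera and rats doesn't remove that risk. My pilot will give every rat both forms in separate pockets, the split ones opened lengthwise before seeding and laid lumen down. I'll compare each against its own vehicle controls, confirm by plating, and repeat. If both fail, I'll examine dose, susceptibility and tolerance. If both respond alike, I'll image intact sections, and if split ones respond clearly better, I'll image those.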